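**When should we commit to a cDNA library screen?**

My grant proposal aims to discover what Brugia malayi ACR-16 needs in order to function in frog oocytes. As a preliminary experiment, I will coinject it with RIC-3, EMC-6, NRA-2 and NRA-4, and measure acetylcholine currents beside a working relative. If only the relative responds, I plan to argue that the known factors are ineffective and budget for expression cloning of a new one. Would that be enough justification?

**Best answer**

No, because a silent mixture does not rule out its ingredients. This receptor gives small, noisy currents with RIC-3 plus either NRA-2 or EMC-6. Pooling the helpers reduces or abolishes those currents, so you could end up calling two active factors ineffective.

For the preliminary figure, inject one batch with receptor and RIC-3 alone, with each of the three candidates individually, and with all three. Use the C. elegans candidates and 12.5 ng of each cRNA in 50 nL. Test with 100 µM acetylcholine on day two beside your working relative, compare again on day three, and confirm the best group in another batch.

Even the best single helper leaves this receptor too weak to characterize, which is a sound reason to look for improvements. It doesn't prove that an undiscovered factor exists. Library pools might also conceal an active clone, although the effect isn't established at lower RNA doses, so compare NRA-2 alone and within such a pool.

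Base the proposal on the individual additions, and hold the library budget until you have them.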